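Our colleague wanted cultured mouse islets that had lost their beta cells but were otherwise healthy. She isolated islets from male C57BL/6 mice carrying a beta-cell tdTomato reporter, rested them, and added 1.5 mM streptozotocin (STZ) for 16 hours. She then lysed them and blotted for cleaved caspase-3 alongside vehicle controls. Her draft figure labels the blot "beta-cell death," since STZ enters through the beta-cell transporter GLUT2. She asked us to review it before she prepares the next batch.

The usual approach is to trust GLUT2 to confine the damage and read death from a lysate, but a lysate cannot show which cells died, and STZ is selective in culture only within a narrow window. Over 16 hours, expect selective beta-cell loss near 1 mM and death of nearly everything, non-beta cells included, at her 1.5 mM. Whether the neighbors die from direct toxicity or islet collapse is unresolved. Switching to TNF-alpha, IL-1beta and interferon-gamma would not help, because that mix also kills both populations.

She should measure selectivity as follows.

1. Rest islets for 24–48 hours. Treat 70–100 per condition with vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved STZ for 16 hours.
2. Include a 1.5 mM condition with 10 micromolar olaparib, present from three hours before STZ onward. This PARP inhibitor should prevent death, confirming that the assay detects protection and that handling is not to blame.
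3. Image the islets for disintegration. Disperse them with trypsin and pool them with their supernatant, which holds shed dead cells.
4. Run flow cytometry with a viability dye brighter than beta-cell autofluorescence. Exclude debris, then count living beta cells, living non-beta cells and all dead cells. Dying cells lose tdTomato, so leave the dead unassigned.
5. Express each group as a percentage of all cells, including dead ones. For each type, divide its living percentage after treatment by its living percentage in vehicle. This relative survival assumes similar recovery, which counting beads can check.
6. Choose a dose at which beta-cell survival falls while non-beta survival stays near one. If both fall, lower the dose.

These dose expectations rest on limited evidence from male C57BL/6 islets in 11 mM glucose and 10% serum, so her own titration should decide. Meanwhile, the figure should say "islet-cell death."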